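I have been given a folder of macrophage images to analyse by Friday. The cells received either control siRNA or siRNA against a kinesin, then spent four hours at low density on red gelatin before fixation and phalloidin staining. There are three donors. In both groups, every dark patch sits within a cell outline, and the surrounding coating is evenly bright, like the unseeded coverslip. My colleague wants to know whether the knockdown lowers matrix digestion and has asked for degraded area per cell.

These images arise when protease cuts labelled gelatin and the fragments diffuse away, leaving a dark patch. Macrophages do this at podosomes on their undersides. Cells can also release protease, sometimes on vesicles, and make holes well beyond their edges, or they can crawl away from holes they made earlier.

A trafficking knockdown makes me think about those possibilities. If there were holes between the cells, a single total could blur a large distant change with a small local one. I would have to count outside spots per cell-free area and track live cells on this gelatin before blaming secretion.

Here, though, the surrounding coating matches the unseeded coverslip in both groups. All the measurable degradation is underneath the cells, so the requested measure is sound and tracking would add nothing to this question.

I will hide the group labels, draw masks from phalloidin, and use one gelatin threshold throughout. Then I will divide dark area under the masks by cell number and compare control with knockdown, paired by donor.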